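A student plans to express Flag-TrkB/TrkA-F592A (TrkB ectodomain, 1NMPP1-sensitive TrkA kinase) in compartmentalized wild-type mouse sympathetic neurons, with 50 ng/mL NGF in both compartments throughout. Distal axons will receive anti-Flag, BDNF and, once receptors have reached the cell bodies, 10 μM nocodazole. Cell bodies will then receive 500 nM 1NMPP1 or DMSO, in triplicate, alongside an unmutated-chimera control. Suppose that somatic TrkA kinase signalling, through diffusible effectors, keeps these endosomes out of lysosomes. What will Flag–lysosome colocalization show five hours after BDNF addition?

I'll picture what one of these neurons experiences. It is wild-type, so it makes its own TrkA, and its cell body sits in 50 ng/mL NGF from the start. That is ample to keep somatic TrkA signalling. BDNF then binds the chimera in the distal axons, and Flag-labelled endosomes begin arriving over roughly the next hour or two. Distal nocodazole curtails further deliveries. With fluidic isolation intact, it should leave somatic microtubules, and therefore delivery to lysosomes, largely alone.

Could BDNF also switch on the neuron's own TrkA? I don't think that matters, because BDNF is not an effective TrkA ligand and these neurons have little TrkB. It can bind p75, but that supplies no TrkA kinase activity.

The NGF is a much larger problem. When 1NMPP1 arrives, the F592A kinase shuts down within minutes, while endogenous TrkA, lacking the sensitising mutation, is essentially unaffected at 500 nM. It continues to signal from the somatic surface and from NGF-containing endosomes for the remaining hours. If the protective effectors are diffusible, as supposed, they can reach the Flag endosomes whichever receptor activated them. For the drug to reveal anything, the chimera would have to supply an indispensable share of that signal, which seems unlikely beside continuously stimulated native receptors. The unmutated chimera controls for off-target drug effects but cannot expose this compensation.

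At five hours I therefore expect Flag–lysosome colocalization to be low and similar with 1NMPP1 and DMSO, as in the unmutated control. That would be a false negative for the hypothesis. I'd use TrkA-F592A knock-in neurons so that all somatic TrkA is inhibited, or withdraw NGF from both compartments beforehand, adding anti-NGF and a caspase inhibitor to maintain survival. After confirming that somatic phospho-TrkA falls with the drug, I'd expect 1NMPP1 to increase colocalization.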